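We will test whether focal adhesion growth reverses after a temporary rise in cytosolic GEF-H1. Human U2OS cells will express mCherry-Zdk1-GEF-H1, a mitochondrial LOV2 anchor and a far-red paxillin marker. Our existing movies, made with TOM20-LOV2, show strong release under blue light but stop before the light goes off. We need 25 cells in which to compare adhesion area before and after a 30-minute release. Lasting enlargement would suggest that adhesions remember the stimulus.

A hasty analysis could report adhesion memory in cells where GEF-H1 never left the cytosol. LOV2 reverts within tens of seconds, but recapture also needs accessible anchors and mobile cargo. Plain TOM20-LOV2 tends to aggregate and recaptures this cargo poorly, even when release looks normal.

1. We will use an anchor with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. The tag will be imaged last because its excitation activates LOV2.

2. We will record at least 50 cells, since only about half can be expected to recover after long illumination even with this anchor.

3. We will start with about 3 µW near 427 nm for 30 minutes, followed by three decreasing steps over 10 minutes and 33 minutes of darkness. Power will be calibrated against release on our microscope, and the whole schedule will be piloted first.

4. Cytosolic cargo will be measured as the minimum epifluorescence intensity in a region clear of the nucleus and dense mitochondria. TIRF intensities can vary too much between experiments to pool.

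5. For every cell, we will calculate R = (F_lit − F_end)/(F_lit − F_base) from bleach-corrected signals at baseline, full release and the end of darkness. Our working criterion, chosen in advance, is R of at least 0.8 with visible return to mitochondria. We will also inspect for aggregates. Any decay fit will leave both plateau and rate free.

6. Adhesion reversibility will be assessed only in cells that pass, and exclusions will be reported. A mean over all cells would make mixed successes and failures look like uniform partial recovery.

The evidence for the anchor problem is qualitative and comes from one cargo in one cell line. We therefore assume no particular half-time, residual level or gain from the redesign, and will increase cell numbers if our pilot calls for it.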